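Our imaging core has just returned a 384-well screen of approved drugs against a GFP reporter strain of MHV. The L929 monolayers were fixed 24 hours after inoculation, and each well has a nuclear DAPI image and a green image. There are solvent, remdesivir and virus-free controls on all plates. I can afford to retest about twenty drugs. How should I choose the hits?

The usual approach is to rank wells by loss of green signal, but a well can be dim because infection has run its course. MHV fuses cells into syncytia, which lose GFP as they die and may remain attached. A GFP-only ranking can therefore promote heavily infected wells and understate infection in your solvent controls.

Build a second mask using only DAPI. Segment nuclei without rejecting big clumps, join close neighbours, and retain groups above a size cutoff. Adjust distance and size until the mask catches syncytia you have outlined manually, dark ones included, and stays nearly empty in virus-free wells of similar density.

List GFP area, syncytium count, syncytium area and nuclei per imaged area for each well. Convert each infection measure to 100 × (solvent − drug) / (solvent − virus-free), using same-plate control means.

Choose drugs that reduce both GFP and syncytia while keeping cell numbers up, as remdesivir should. How much this changes your shortlist is uncertain, so inspect the overlays. At retest, include drug-only wells to exclude clumping.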